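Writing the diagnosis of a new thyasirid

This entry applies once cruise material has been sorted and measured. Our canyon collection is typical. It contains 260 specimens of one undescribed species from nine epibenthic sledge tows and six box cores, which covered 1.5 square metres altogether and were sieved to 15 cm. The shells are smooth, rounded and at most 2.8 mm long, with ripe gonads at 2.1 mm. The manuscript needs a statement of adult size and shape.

Examine deep-digging, large-volume samples before calling the species minute, or else qualify the diagnosis.

1. List lengths by gear, penetration, sieved depth and area, because repeated stations share their equipment's blind spots.
2. Borrow regional trawl lots that came up heavy with mud, including shells labelled as other species. This matters most, as further shallow tows could keep missing deep, rare or patchy adults.
3. Divide 3 by the cored area to get the approximate 95% upper density limit for unseen large animals. Ours is two per square metre, which assumes no clumping and covers only the top 15 cm.
4. Plot height divided by length against length, and compare the lunule and posterior sulcus across sizes. Growth can outlast maturation, so a shape that is still changing is not final.
5. Connect any larger shells through prodissoconch characters or DNA, which growth leaves unchanged.
6. Lacking deep samples, write, "Examined shells reach 2.8 mm and are ripe at 2.1 mm. Larger individuals may have been missed, and final size and form are unconfirmed." Claim no more, since field evidence is limited and many species really are tiny.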